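A virologist who sees one virus stop another growing will naturally assume specific interference. But in mosquito cells lacking antiviral RNA interference, a normally mild first virus does severe damage. The second probably fails because its hosts are dying.

A bacteriologist makes a similar leap when reserpine, a pump blocker, seems to restore antibiotic sensitivity. In Mycoplasma hyopneumoniae, the dose borrowed from related species inhibits growth unaided. Both have carried a tolerable treatment into cells that can't tolerate it.

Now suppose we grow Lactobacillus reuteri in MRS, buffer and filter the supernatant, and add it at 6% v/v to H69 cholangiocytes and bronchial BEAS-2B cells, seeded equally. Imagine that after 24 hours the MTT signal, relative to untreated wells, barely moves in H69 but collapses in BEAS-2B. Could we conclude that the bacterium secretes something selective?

Once more, equal exposure needn't mean equal injury. Put broth where the first virus or reserpine stood, and BEAS-2B as the vulnerable recipient. You couldn't guess this, but about 3% sterile MRS can halve its signal, while H69 takes around 30%. We could get our entire result without a bacterium, so it establishes no selective secretion.

Adding a 6% broth control would expose the damage but give no trustworthy ratio. Instead, dilute pH-matched broth and supernatant side by side, from 4% down to 0.0625%. Plot both against untreated cells. Overlapping curves show no toxicity beyond the broth's. Claim selectivity only if the lines respond differently to supernatant where broth leaves both about 90% viable.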